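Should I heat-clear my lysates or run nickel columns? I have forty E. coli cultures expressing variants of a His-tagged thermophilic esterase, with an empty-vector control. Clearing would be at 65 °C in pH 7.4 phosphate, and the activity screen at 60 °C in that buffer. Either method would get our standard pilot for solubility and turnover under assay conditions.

Best answer: People will warn you about residual host esterases, but your empty-vector control will show that background.

The broader question with a shortcut is whether protein that survives it stays dissolved where it is used. Trouble can arise when the conditions change in between. Heat-enriched archaeal geranylgeranyl reductase, for example, is soluble at pH 7.4 but mostly precipitates at pH 5.5, so it needs unheated affinity purification.

Your esterase never makes that journey. It stays in the same buffer at the same pH, and is assayed slightly cooler than it was prepared. Heat enrichment is a reasonable choice in just those circumstances.

Heat the lysates at 65 °C, centrifuge them, and keep the supernatants. Once your usual pilot passes, go straight to the screen and spare yourself forty columns.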